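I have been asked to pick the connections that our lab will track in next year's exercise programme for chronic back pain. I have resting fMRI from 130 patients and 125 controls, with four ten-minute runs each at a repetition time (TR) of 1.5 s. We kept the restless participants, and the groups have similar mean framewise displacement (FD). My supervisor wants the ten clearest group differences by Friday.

Before I rank anything, I need to know whether movement could be choosing my winners. Someone in pain might lie still and then lurch, while a control jitters gently throughout. Their mean FD could be identical, yet their connectivity could be affected differently. I need covariates that describe the whole trace.

First, I will compute twelve features per run. Five are the FD mean, median, standard deviation, skewness and log maximum. Two are the shape and log scale of a fitted gamma distribution. Two come from a maximal overlap wavelet transform: the fraction of variance at 0.01–0.08 Hz, and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. At my TR, the fast band is levels 1–2, the middle band is levels 3–5, and the slow band is level 6. The last three are the Hurst estimates from MATLAB's wfbmesti, which describe persistence.

Next, I will average each feature over runs, standardize across people and run principal component analysis. The first five scores go into my group model.

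I cannot assume that five is enough, and the shortlist depends on it. I will regress the components out of connectivity, then use partial least squares with permutations to see whether the twelve features still predict the residuals. If they do, I will add components until they stop, since even a small component could separate my groups.

Then I will compare patients and controls on every component and feature, check that the loadings agree between random halves, and tabulate each connection's effect with mean FD alone and with the components.

I will rank on the fuller adjustment and flag connections that fade as uncertain, because I may have removed real pain-related variance too. My note on Friday will say that the survivors withstand the motion we measured, while breathing and global signal differences remain possible explanations.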